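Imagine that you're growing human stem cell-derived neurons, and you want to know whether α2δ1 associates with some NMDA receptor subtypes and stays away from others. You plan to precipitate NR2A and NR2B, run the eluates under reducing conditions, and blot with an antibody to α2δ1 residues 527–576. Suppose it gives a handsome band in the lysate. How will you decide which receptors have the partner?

You'll decide by probing every precipitate with an antibody to the α2 N terminus, residues 1–15. Your internal antibody can miss receptor-bound α2δ1, however handsome the lysate band. In mouse periaqueductal gray, it largely overlooks the protein with NR1 and NR2B, so a shared partner appears to belong to NR2A. That is reason enough to take the precaution in your cultures. Look near 150 kilodaltons, and confirm with a δ1 antibody if you like. Then count each bait whose N-terminal signal exceeds control IgG as having the partner.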